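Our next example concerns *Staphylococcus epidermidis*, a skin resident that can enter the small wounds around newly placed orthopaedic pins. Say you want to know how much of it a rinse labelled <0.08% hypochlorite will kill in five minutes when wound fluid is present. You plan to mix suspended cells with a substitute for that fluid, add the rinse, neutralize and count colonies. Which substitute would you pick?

Matching a fluid's protein doesn't ensure matching its effect on chlorine. Albumin with erythrocytes resembles acute exudate in protein, yet at equal dilution it undersells this rinse. Low albumin alone oversells it by several log10.

So put your cells in pH 7.2 broth containing, per litre, 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride. Give one volume two minutes with one volume of 3 g/L albumin, then add eight of rinse.

We know this approximates exudate for *S. aureus* and *Pseudomonas aeruginosa*. Flag your species as an extension, and pick that mixture: 2 g/L peptone with 0.3 g/L albumin.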